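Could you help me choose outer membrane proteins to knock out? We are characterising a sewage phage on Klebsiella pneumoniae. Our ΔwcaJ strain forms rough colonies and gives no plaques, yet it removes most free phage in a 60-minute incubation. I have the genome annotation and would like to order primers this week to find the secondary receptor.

Hold the primers, because rough ΔwcaJ cells can retain large polysaccharide that may explain this binding. Compare wild type, ΔwcaJ and a different capsule mutant at equal densities, measuring adsorption at 10 and 60 minutes against cell-free controls. Stop wild-type sampling before progeny appear. Run polysaccharide from 10⁹ CFU of each on 12% SDS-PAGE with alcian blue. If only mutants retaining large polymer keep binding, investigate that polymer first. Binding without detectable polymer would justify your knockouts. Findings differ between laboratories, so let your own gel decide.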